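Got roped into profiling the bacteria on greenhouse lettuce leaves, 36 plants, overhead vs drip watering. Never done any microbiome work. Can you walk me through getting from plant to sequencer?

Wash the bacteria off and send their DNA for 16S sequencing. Avoid grinding leaves, which yields mostly lettuce DNA.

1. Book a facility first, requesting V4 sequencing with chloroplast and mitochondrial PNA blockers (or 799F/1193R primers instead), at 50,000 reads per sample.
2. Sample 18 plants per treatment across several benches, on one morning before watering. Bag 10 g of similar-aged leaves each, changing gloves, and chill.
3. That day, shake each in 100 mL sterile PBS with 0.01% Tween 20 for ten minutes.
4. Collect the cells on 0.2 µm filters and freeze. Also filter irrigation water and unused buffer as controls.
5. Extract with DNeasy PowerWater, mixing treatments within batches.
6. Quantify by Qubit and ship frozen. Low yields are normal, so request a test PCR before discarding any.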